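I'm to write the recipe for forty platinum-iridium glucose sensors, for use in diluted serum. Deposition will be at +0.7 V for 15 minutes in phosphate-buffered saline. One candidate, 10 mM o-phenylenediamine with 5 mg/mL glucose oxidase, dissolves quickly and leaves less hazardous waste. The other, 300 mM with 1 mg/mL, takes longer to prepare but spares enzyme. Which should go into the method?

Both recipes leave it to a solid forming on the wire to collect the protein. I can't read the yield of that collection from the ingredients list. Nor can I read it from a leak test, because a surface can be fully covered by a layer with almost nothing active in it.

The first bath offers 150 times as much enzyme per monomer, and will probably block ascorbate beautifully. On those two grounds I could make forty sensors with so little glucose response that the residual ascorbate current biases every serum value upward.

The particular fact I need is that active loading in this polymer can hinge on monomer concentration. Sensitivity can be around fiftyfold lower at 10 mM than at 300 mM, without a noticeable change in blocking. Meanwhile, 1 mg/mL enzyme can do as well as 5 mg/mL in the strong bath. Perhaps precipitating polymer traps more protein, though that hasn't been shown.

I'll pencil in the second recipe. Since results elsewhere are mixed, I'll first make five sensors each way, fit their glucose curves for maximum current and Michaelis constant, and measure ascorbate at the diluted serum's level. The forty will be made with whichever gives the smaller ascorbate current per unit of glucose current.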